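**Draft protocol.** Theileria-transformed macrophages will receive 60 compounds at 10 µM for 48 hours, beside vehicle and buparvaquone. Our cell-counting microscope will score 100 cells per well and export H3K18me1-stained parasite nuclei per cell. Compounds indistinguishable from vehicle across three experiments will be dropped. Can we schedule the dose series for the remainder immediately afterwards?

**Comments.** Candidates will be eliminated on a single kind of negative, which is risky if the signal needs a second event beyond the activity sought. Host growth is such a signal: a compound can reduce Theileria about as much as buparvaquone while the cells multiply normally for days.

Here, however, the exported count is parasite load itself. Depletion registers whether or not the macrophages slow down, so the negatives stand at this dose and time. Keep your schedule.

1. Complete the three experiments.
2. Calculate 1 − (treated nuclei per cell / vehicle nuclei per cell).
3. Drop compounds within control variation.
4. Take the rest straight to lower doses.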